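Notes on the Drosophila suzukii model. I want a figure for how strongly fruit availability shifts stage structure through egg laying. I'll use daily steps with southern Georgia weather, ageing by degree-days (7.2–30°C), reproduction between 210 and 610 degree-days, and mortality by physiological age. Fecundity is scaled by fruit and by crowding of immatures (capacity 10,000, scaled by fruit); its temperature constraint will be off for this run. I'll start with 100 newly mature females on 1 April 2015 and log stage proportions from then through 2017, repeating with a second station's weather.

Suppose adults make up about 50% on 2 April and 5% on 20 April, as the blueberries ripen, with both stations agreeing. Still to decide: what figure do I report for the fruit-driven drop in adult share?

Before we subtract one percentage from the other, let's ask what kind of population that comparison suits. Reading a change in stage proportions as an environmental effect assumes an established population, with overlapping generations and an age structure that would otherwise hold fairly steady. Ours starts as 100 adults of identical age, with no eggs, larvae or pupae. Its adult share must fall from 100% as soon as anything is laid.

Could that alone be large enough? Let's hold fruit constant and give each female one egg a day. After one day we have 100 adults and 100 immatures, which is 50%. After nineteen days we have 100 adults and 1,900 immatures, which is 5%. Mortality would alter the details, but we have reproduced the whole drop with no change in fruit.

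We should check whether new adults could refill the top of the age distribution in time. Southern Georgia in April supplies roughly 10 to 13 degree-days daily, so reaching 210 takes about 16 to 21 days. By 20 April, the first offspring are only around maturity. Delayed crowding could add later swings, though we don't need it to explain this one. Agreement between stations doesn't help either, because both runs share the same start and similar weather. Switching off the temperature constraint on fecundity leaves this ageing delay intact.

So we have no fruit-driven figure to report yet, and the 45-point drop should be described as a start-up transient. Let's run the model for a year or so beforehand, checking that different starting age structures converge. Then we branch from the same state into one run with seasonal fruit and one with the fruit multiplier on fecundity held at its pre-ripening value, keeping weather and the capacity schedule identical. Their difference in adult share on matching dates is our figure for fruit's direct effect through egg laying.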